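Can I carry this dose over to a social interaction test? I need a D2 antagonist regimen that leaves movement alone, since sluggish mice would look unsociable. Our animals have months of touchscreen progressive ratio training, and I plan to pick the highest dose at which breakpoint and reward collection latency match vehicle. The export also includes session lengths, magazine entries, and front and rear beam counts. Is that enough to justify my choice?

Choosing by breakpoint and collection latency is common, but both reflect rehearsed, cued actions, which can withstand a dose that cuts spontaneous movement by a quarter or so. Approaching another mouse depends on spontaneous movement, so you could end up calling a motor effect social withdrawal.

Base your choice on the beams. Divide each count by that session's minutes, because mice quit at different times. For every dose, compare front, rear and magazine rates separately with the same animal's vehicle sessions from that experiment.

A fall everywhere suggests general motor suppression, so reject that dose even if task performance is perfect. A fall only near the screen points more towards reduced engagement. Prefer a dose whose confidence intervals exclude a loss of activity large enough to affect your social score.

Keep the injection delay the same, since a longer wait can change the effect. The evidence for this difference in sensitivity is limited, and it may not transfer between settings, so also measure distance travelled in the social arena without a partner.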